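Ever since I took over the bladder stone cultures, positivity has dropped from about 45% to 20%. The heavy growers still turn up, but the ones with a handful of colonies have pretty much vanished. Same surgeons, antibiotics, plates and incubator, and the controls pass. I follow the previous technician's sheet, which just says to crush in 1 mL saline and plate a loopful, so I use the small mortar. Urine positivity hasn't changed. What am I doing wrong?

My best bet is that you and your predecessor read that sheet differently, over the crushing or the loop size. Scanty growers sit near the detection limit, so getting fewer cells onto the plate loses just those.

I'd check these in order:

1. Your crushing may leave bacteria in coarse fragments or on the mortar. Ask what tool they used. Try one 15 second bead beating run at about 8,000 rpm, in a reinforced tube with metal beads and your saline, adjusting to the shortest run that gives a slurry. The gain over thorough grinding is uncertain, so compare both on portions of equal weight. Without a beater, grind to a fine slurry including the core, rinse the mortar with the same saline, and plate the grit too.
2. You may be plating less. A 1 µL loop needs about 1,000 CFU/mL to give one colony, while a 10 µL loop needs 100. Ask which loop they used, or look at old orders. Use 10 µL meanwhile, and mix just before sampling.
3. The mortar may be killing some. Make sure it is cool, dry and free of disinfectant, and plate promptly.

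On the next few stones, plate 1, 10 and 100 µL of one slurry and put the leftover grit in broth. If scanty growth returns in proportion to volume, plating more will help. Growth only from grit suggests poor release, though broth is also more sensitive. Check the mortar by plating a dilute E. coli suspension before and after mock grinding, and include a saline blank.

If nothing turns up, have your predecessor demonstrate, since their scanty positives could have been contamination. Then write the details into the sheet.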